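Flipping one stereocentre stops a protein-destroying drug from recruiting one of its two cellular enzymes. Yet the altered drug can work just as well, probably because more accumulates inside cells and uses the other enzyme. The lost enzyme seems useless.

Similarly, two proteases clip the cell-surface protein annexin A2 at almost the same place. Inhibit either and a similar fragment still appears, whereas inhibiting both preserves the protein. In each case, surviving activity disguises what was removed.

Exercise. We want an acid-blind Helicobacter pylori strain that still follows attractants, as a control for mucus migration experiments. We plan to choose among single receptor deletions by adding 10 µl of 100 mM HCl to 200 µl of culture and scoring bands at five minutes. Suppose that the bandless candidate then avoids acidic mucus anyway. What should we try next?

Solution. Each candidate retains other receptors, which can sustain avoidance as the spare enzyme sustains protein destruction. There may be no acid-blind single mutant to find. In this species, abolishing escape takes two deletions together.

The missing band is a separate trap. A bolus can acidify the entire chamber, which probably explains why bandless cells may still flee gradients.

Rescreen with combined deletions, filming the first 10–30 seconds beside a needle delivering 25–100 mM HCl at about 0.4 picolitres per minute, with bulk pH unchanged. Then add to the acid an attractant absent from the medium. Wild type should gather outside a clear zone, while the strain you want should reach the tip.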